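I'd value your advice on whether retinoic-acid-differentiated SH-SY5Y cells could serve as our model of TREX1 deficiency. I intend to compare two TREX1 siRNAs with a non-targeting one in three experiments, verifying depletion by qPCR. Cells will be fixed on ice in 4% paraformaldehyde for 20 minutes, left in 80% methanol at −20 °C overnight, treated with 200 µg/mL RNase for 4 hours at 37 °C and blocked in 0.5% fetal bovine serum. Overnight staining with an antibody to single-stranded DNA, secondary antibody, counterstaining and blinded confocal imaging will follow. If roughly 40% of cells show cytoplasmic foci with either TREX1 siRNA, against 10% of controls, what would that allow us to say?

Were this result to mislead you, the step hidden from your controls would be what the antibody binds, since neither qPCR nor a second siRNA identifies the material in a spot. Protein or residual RNA could contribute to the 10% background. To explain 40%, though, that material would have to increase with two independent TREX1 siRNAs in identically processed cells, and any RNA would have to survive a long digestion. That is much less likely than DNA accumulating after depletion of a cytoplasmic DNA exonuclease. Some recognition of double-stranded DNA is more plausible, because TREX1 degrades that too, but this would change the description of the foci while leaving their link to TREX1 intact.

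Lower mRNA also does not guarantee lower protein in slowly dividing, differentiated cells. However, persistent enzyme would tend to hide an effect, so it would mainly complicate a negative result.

A reproducible rise from 10% to 40% would therefore let you say that TREX1 knockdown causes cytoplasmic accumulation of DNA, most likely single-stranded, and that these cells are a reasonable model of that feature of the deficiency. An S1 nuclease-treated coverslip beside a buffer-only one would firm up the words "single-stranded", and I would expect the foci to fade. Extending the model to the interferon response would be a separate claim, requiring measurement of interferon-stimulated genes and evidence that your cells respond to cytoplasmic DNA.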